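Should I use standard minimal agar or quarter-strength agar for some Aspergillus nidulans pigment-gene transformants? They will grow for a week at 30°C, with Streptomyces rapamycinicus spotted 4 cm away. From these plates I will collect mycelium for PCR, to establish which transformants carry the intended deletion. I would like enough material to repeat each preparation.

You have a growing population beside one small signal source, and a supply spread among more recipients can leave each short. In DNA-binding assays, excess random DNA can similarly erase a selective protein's signal, possibly by tying up the protein. Dense A. nidulans barely shows induced pigment, perhaps because the inducer is spread too thinly.

That may well happen on your plates, but it misleads only when the answer depends on induction. You are reading DNA, and a deletion is present or absent whether or not the pathway switches on.

Choose standard minimal agar, with 1% glucose and 10 mM nitrate, which gives plenty of mycelium. Harvest it, extract DNA and run your usual PCR alongside the parent strain.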